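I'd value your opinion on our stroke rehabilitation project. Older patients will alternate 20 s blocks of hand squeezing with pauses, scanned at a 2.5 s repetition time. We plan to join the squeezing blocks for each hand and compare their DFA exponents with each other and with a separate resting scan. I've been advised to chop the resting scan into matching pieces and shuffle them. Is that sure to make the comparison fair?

No. It is the right default, but shuffled rest differs from task blocks in order and gaps, so it may leave some processing bias.

In young adults' event-related visual working-memory scans, joining 10 s segments generally raises the exponent above the intact run's, and segmenting rest as well removes most of the task-rest gap. With your blocks and sampling, don't assume that the exponent rises or that it stays put.

Join each hand's blocks in order, using equal numbers. Cut the same total length of rest into nonoverlapping 20 s pieces and shuffle those. Run DFA with quadratic detrending and windows from both ends, average the fluctuation functions over sessions for each region and condition, and fit one common range of small scales. Present regional results beside the global ones, since a local effect can be far larger.

Make affected versus unaffected hand your primary contrast, because those series are built identically. Use shuffled rest as the secondary comparison, and report both as differences between conditions without claiming altered fractal dynamics.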